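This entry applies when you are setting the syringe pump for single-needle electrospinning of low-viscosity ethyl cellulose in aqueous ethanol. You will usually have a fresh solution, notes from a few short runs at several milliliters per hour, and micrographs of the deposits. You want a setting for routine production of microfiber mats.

Screen up to 150 mL/h, because spinning can deteriorate near 10 mL/h yet stabilize at 100–150 mL/h.

1. Use a fume hood and ground the collector, since considerable ethanol evaporates. Confirm that the pump tolerates the back pressure.
2. Load 20% polymer in 8:2 ethanol/water by weight, using a 22 G needle, 15 kV, and a 20 cm gap. Spin downward, since horizontal jets can agglomerate at middling rates.
3. Run 1, 10, 30, 60, 100, and 150 mL/h. Above all, finish the series, because quitting early can cost about a hundredfold in output.
4. Keep going when the cone withdraws into the needle, as this accompanies steady fast jetting.
5. Vacuum-dry and weigh ten-minute collections, so that solvent does not count as product.
6. Inspect them by electron microscopy, since this window is known from only one setup. Expect the fastest feeds to give porous, bead-free microfibers of better uniformity.
7. Adopt the highest rate that reliably jets steadily and gives separate, bead-free fibers, unless you need strong mats, solid fibers, or nanofibers.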